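When does a blank result mean that nothing is there? The antibody MEM154 recognises one variant of an immune receptor on donor cells. Yet engineered cells carrying that variant can stain so faintly that they are assigned the other, probably because they display fewer receptors.

Similarly, the yeast complex CORVET ties membranes together, but can look inert on vesicles formulated for its less demanding relative, HOPS. Among other things, it needs much more of one signalling lipid. In both cases, conditions that suit an easy target conceal a harder one.

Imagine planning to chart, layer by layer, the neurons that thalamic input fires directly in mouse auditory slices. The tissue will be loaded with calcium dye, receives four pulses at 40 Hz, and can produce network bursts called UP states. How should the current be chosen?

Here too, an easy response could dictate the conditions and hide a harder one. Lower the current until bursts stop, and many direct targets will look as inert as CORVET. Limited evidence indicates that these bursts often need less current than short-latency spikes do, probably because a few excitable cells set them off.

Supplying more is only half the remedy, however, because imaging cannot separate direct spikes from burst-driven ones. Find a current that reliably evokes UP states in normal bath solution, typically 50–100 μA. Keep it, and change to a phosphate- and sulfate-free solution containing 4 mM calcium and 4.2 mM magnesium. Map there, after confirming that the bursts disappear while the early field potential, which reflects the arriving input, stays unchanged.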